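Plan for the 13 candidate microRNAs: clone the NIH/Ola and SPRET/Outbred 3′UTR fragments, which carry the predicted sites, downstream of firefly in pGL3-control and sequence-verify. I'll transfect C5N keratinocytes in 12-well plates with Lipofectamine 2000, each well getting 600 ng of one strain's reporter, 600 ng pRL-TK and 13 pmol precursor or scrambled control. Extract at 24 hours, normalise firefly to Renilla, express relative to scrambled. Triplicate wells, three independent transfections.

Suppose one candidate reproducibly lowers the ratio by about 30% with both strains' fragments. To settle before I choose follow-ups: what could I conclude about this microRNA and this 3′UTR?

Let's start with what this assay assumes. It became routine in lines such as HEK293 and HeLa, and it relies on the microRNA affecting only the insert, leaving both promoters and the remaining transcript sequences alone. We can't assume that in any line, including keratinocytes, where microRNAs can shift growth and differentiation.

Our two reporters share the SV40 promoter and enhancer, the firefly coding sequence and the TK-driven Renilla normaliser. A 30% fall in firefly through the backbone, or a roughly 43% rise in Renilla, would give exactly this result with both strains. Smaller shifts could combine, and such effects are plausible across 13 precursors. Scrambled RNA cannot reveal them because they depend on the microRNA's sequence.

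So we could conclude that this candidate lowers the reporter ratio with no detectable strain difference under these conditions. Targeting of a shared site is plausible, but we haven't yet shown that the 3′UTR is involved. Before choosing follow-ups, we should inspect both raw signals and test precursor against scrambled on insert-free pGL3-control. If that drops equally, the effect is independent of the UTR. If it stays flat, we have fragment-dependent repression, and loss of repression after mutating the seed site would support direct targeting.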